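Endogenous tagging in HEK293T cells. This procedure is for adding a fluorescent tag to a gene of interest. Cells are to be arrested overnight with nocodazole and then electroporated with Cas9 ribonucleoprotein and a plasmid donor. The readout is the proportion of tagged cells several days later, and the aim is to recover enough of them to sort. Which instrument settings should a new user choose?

1. Begin at 0.83 times your normal HEK293T voltage, because a setting chosen for untreated cells may not suit arrested ones. In one mouse embryonic fibroblast line receiving a large plasmid, most nocodazole-pretreated cells die at 300 V in a 4 mm cuvette, yet over 80% survive 250 V after a 15-hour arrest. Results vary by laboratory, and your cells and cargo differ, so test it as follows.
2. Arrest one culture and harvest both the medium and the monolayer, because mitotic cells lift off readily.
3. Make one delivery mix with clean donor DNA and a little GFP plasmid, or another color distinct from your tag. The marker reports delivery before tagging can be scored.
4. Give equal numbers of live cells the reduced voltage, the normal voltage or no pulse. The last provides a survival reference that accounts for the drug.
5. Count live marker-positive cells the next day, because percentages conceal cell loss.
6. Tag at the reduced voltage if its count is higher. If it is not, tag at the normal voltage.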